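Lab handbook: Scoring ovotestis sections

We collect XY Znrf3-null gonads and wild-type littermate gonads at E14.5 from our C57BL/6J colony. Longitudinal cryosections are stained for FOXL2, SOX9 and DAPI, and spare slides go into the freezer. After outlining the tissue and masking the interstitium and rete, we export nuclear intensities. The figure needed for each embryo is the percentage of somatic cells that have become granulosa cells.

FOXL2-positive, SOX9-negative nuclei arise from both granulosa cells and feminised supporting-like cells. The latter expand in this mutant, apparently beyond the rete, so masking still leaves an overcount.

1. Co-stain spare slides for PAX8, thresholding against negative-control background, because the supporting-like cells richest in Foxl2 express the least Pax8.
2. Tally FOXL2/PAX8 cells separately, including at the poles, since position cannot identify them.
3. Report 100 × FOXL2-positive cells lacking SOX9 and PAX8 / gonadal somatic cells.
4. Label this provisional until single-cell RNA sequencing confirms it, because the stain is unvalidated and no known marker cleanly separates these types.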